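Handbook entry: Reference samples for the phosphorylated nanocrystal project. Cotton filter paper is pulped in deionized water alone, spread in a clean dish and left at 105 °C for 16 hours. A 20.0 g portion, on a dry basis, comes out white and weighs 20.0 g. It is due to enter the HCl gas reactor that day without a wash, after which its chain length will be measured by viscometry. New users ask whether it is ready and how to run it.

This paper was pulped in nothing but water, so it carries no urea. That settles whether one night in the oven is enough. Cellulose loaded with urea and phosphate needs two to three days at 105 °C, until its mass levels off, because an incomplete cure makes the unwashed solid blacken at once and permanently in HCl gas. Leftover urea or its breakdown products seem to be the cause. Here the oven had only water to remove, and clean cellulose tolerates the gas at room temperature. Run the sample as scheduled.

1. Blend the dried paper in a clean blender. An open, even texture helps the gas reach all the fibres.

2. Leave it in room air to regain moisture. About 6% is sufficient, which brings this portion to roughly 21.2 g. Hydrolysis depends on this adsorbed water.

3. Record the weight, load the reactor and complete the normal leak check under fume extraction. HCl is corrosive and harmful to breathe.

4. Apply about 1.1 bar of HCl for four hours at room temperature. Matching the conditions used for the project's other samples keeps the reference meaningful.

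5. Flush the gas into the scrubber before opening, so that it does not escape toward the operator. If you record acid retention, expect around 0.07–0.08 g per gram of cellulose, or about 1.5 g here. Phosphorylated batches hold more because phosphate consumes acid, so the lower figure is no sign of a fault.

6. Suspend the solid in water and neutralize to pH 6.5. This stops the hydrolysis.

7. Wash until the conductivity is below 50 µS/cm, because leftover salt would otherwise be weighed as cellulose.

8. Dry the product gently and measure its viscosity in the usual way. Mild drying avoids further chain damage that would distort the result.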